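A treatment left in place can do less than one newly applied. Today's reading gave me an example from cell culture. A drug that neutralises acidic compartments can leave a virus's final yield normal when present throughout, yet cut it sharply when added during rapid replication. Possibly the cells compensate, or perhaps the sudden change itself does harm. Either way, one schedule can't vouch for another.

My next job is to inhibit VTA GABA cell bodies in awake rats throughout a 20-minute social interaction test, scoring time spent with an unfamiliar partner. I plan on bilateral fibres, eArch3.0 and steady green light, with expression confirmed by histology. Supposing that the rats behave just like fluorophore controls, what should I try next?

My steady light resembles the drug that is never removed, and total interaction time resembles final yield. Neither endpoint would reveal an early effect that had disappeared. If the neurons resume firing, I could call them dispensable after hardly testing them. The resemblance is only a pattern, and simply applying my treatment later wouldn't cover a whole encounter.

What I know from mice is more specific. In their VTA GABA neurons, eArch3.0 can lose its grip within a minute, while eNpHR3.0 can hold for half an hour. Nobody knows why, and labs disagree, so in rats this is just a suspicion.

I would try eNpHR3.0 next, starting near 10 mW of continuous 532 nm light, with identical illumination for controls. Before repeating the behaviour, I would record from rats with each opsin for all 20 minutes, binning by seconds initially and by minutes thereafter. Firing that climbs toward its light-off rate, in the same behavioural state, would mean escape from inhibition.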